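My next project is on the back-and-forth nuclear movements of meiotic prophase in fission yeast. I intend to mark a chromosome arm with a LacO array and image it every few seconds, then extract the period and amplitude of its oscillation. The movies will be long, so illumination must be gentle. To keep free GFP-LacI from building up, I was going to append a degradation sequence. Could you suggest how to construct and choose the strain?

Begin with GFP-LacI that has no degradation sequence, and express it from a weak fission yeast promoter that is active during meiosis.

The reason comes from budding yeast. There, putting the CLN2 PEST degron on N-terminally tagged GFP-LacI costs about 15-fold in spot brightness relative to weakly expressed stable protein, with about the same dim background in both. Fission yeast could behave differently, but under gentle illumination a loss of that size could break your tracks.

If you still want the degron, test it in your own cells. Make both versions with GFP at the same end and the same array, and pick a few independent transformants of each. Image them in meiotic prophase without changing the settings. Then compare spots only between nuclei with equal background, as low as you want it in the movies. Judging by background alone would miss any lost signal.

Comparable spots mean you can use either strain. If the stable protein clearly wins, or you have time to build only one, record the oscillations with the weak-promoter strain.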